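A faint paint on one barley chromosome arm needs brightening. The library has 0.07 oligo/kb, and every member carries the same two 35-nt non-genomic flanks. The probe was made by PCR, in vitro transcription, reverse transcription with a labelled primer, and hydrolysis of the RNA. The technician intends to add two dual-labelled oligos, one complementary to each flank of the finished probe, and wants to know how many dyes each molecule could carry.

Begin by counting the sites that reach the chromosome. A double-stranded PCR probe delivers flanks A and B plus their reverse complements, and therefore needs four secondaries. Here, however, reverse transcription makes only one DNA strand, and its RNA template is destroyed. Every bound molecule displays the same two sites.

Each occupied flank adds two dyes to the primer's one, so the ceiling is 1 + 2 × 2 = 5 dyes. The planned pair already covers every site, and their complements would have no flank to bind. Proceed with those two.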